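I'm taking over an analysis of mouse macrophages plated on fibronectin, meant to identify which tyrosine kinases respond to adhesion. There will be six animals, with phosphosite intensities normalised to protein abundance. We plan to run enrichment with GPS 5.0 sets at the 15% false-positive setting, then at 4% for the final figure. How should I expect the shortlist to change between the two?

Changes in protein level could masquerade as signalling, but the normalisation deals with that.

What I can't take for granted is that more confident lists are more distinctive lists. Similarity is the shared portion divided by the total. Any filter that removes private members proportionally faster than common ones drives it up, even as every list shrinks.

Here the common members would be phosphotyrosines that many models score highly, possibly because famous sites shaped their training. Adhesion proteins carry plenty of famous sites. If those dominate at 4%, unrelated kinases will rise together, and our figure will present one signal as several independent responses.

With human sites, GPS 5.0 tyrosine kinases do overlap more at 4% than at 15%, including kinases far apart on the family tree. So I suspect that our shortlist will get no sharper, and may get more muddled. I can't promise either the direction or the size in mouse.

I can find out before any cells are plated. I'll score one mouse reference proteome, retain known phosphotyrosines, and apply 15%, 9% and 4%. At each setting I'll tally kinases with a Jaccard index of roughly 0.5 or more against any other. At 4%, I'll also bin sites by database listings and compare kinases per site between adjacent bins with Kolmogorov-Smirnov tests, since an upward trend would suggest study bias. The final figure will use whichever setting gives least overlap with acceptable coverage, even if it's the loosest.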